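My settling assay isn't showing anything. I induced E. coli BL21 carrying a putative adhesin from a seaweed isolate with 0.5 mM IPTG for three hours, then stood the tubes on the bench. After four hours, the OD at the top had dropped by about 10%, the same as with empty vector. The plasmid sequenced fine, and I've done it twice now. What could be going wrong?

My first suspicion is that the adhesin isn't reaching the surface, which sequencing can't tell you. I'd check these in order:

- It may be absent or insoluble. Blot soluble, inclusion body and outer membrane fractions, and try 0.05 to 0.1 mM IPTG overnight at 18 to 20 °C. A T7 promoter needs BL21(DE3).
- Export may be failing. Test intact cells by antibody staining or proteinase K shaving. You may need an E. coli signal peptide or the native secretion partners.
- It may need seawater ions. Compare settling in medium and artificial seawater at OD 1 to 2, reading up to 24 hours, ideally with Ag43 as a positive control.

If it's exposed but still doesn't settle, the cells may stick only when packed. Pellet OD-matched cultures, roll the tubes gently without resuspending, and follow the liquid's OD for two hours. A slower rise than with empty vector suggests cohesion. Also test binding to seaweed pieces or polysaccharide coatings, since many adhesins never stick cells together.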